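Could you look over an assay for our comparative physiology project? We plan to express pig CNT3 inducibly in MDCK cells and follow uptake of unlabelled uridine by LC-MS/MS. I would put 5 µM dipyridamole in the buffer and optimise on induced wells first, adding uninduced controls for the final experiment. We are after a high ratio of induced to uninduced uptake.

Optimising on induced wells could make a poorer ratio look like progress. With human CNT3 in 293 cells, 5 µM dipyridamole doubles induced uridine signal but nearly quadruples the control, halving the ratio. There, 50 nM nitrobenzylthioinosine (NBMPR) is the better choice, with no inhibitor close behind.

That penalty isn't established for your system, so run replicate induced and uninduced wells with dipyridamole, with NBMPR and with neither. Reject an inhibitor if it raises controls proportionally more than induced wells, beyond replicate scatter, and take forward the condition with the widest ratio.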